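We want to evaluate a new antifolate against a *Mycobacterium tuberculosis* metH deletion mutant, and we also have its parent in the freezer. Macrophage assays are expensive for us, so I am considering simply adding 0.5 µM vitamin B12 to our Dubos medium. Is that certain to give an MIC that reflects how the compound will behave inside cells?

Run supplemented and unsupplemented medium side by side, for both mutant and parent. No, a single supplemented MIC is not certain to predict intracellular activity. B12 makes this kind of mutant far more susceptible to sulfamethoxazole, and omitting it can conceal a weakness that emerges in macrophages. However, your compound may not shift as much, and the B12 dose that matches intracellular exposure hasn't been established.

Set up drug dilutions with no supplement, with your 0.5 µM B12, and with B12 plus 1 mM methionine to see how much methionine reverses. Use 10,000 cells per well and an MTT reading after a week at 37°C, disregarding any condition that fails to grow without drug. If the low dose does nothing, try 0.3 mM before settling on ordinary medium.

For a drop of at least fourfold, report both MICs and spend your macrophage budget confirming it in both strains. The mutant alone can flatter a compound, so call yours active against the species only if it also inhibits MetH-intact bacteria.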